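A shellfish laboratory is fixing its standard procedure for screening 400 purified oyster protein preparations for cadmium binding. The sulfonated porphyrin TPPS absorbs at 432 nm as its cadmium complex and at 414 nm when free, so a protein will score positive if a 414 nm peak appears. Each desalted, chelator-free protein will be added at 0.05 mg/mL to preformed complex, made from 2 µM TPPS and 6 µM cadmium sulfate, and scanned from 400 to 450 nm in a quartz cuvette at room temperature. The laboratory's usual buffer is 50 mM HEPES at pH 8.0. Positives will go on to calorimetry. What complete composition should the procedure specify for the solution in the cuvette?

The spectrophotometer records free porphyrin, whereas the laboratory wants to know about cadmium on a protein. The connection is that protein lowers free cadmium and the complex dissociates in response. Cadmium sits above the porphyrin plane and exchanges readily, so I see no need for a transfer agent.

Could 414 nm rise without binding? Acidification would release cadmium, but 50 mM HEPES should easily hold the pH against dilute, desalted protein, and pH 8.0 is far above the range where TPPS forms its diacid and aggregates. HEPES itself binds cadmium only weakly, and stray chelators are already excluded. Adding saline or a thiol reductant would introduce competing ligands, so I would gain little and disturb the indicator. None of this establishes that dye which loses its cadmium will actually absorb at 414 nm. TPPS is a large, flat anion, and the protein is present at a similar molar concentration, so much of the released dye could stick to it. If its band then moved towards 432 nm, a real binder would look negative. Calorimetry cannot correct that, because it only receives positives.

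I can reason as far as needing to keep dye and protein apart. The direction of the shift and the cure are empirical matters: proteins tend to move free TPPS to longer wavelengths, and 0.1% SDS tends to prevent it. That remedy has a narrow track record, and I cannot assume every binding site survives the detergent. Stripping the cadmium with EDTA while protein is present would show whether released dye is visible.

I would specify 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS, 6 µM cadmium sulfate and 0.1% SDS, with protein added last to 0.05 mg/mL. Against the risk of residual masking, check that EDTA brings up the 414 nm peak with several representative proteins present.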